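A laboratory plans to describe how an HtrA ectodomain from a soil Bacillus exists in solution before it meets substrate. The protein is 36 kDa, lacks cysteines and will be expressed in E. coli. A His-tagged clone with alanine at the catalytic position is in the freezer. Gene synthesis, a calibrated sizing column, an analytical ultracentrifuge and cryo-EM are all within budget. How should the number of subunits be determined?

Stray disulfides are a familiar source of false oligomers, but a protein without cysteines cannot form them.

Attention belongs instead on the choice of specimen, because the one nearest to hand has had a function switched off. Whenever such a specimen represents the original, side effects of the switch are liable to be credited to nature. Agreement between instruments offers no protection, as they all examine the same altered material.

In this case the switch is the Ser→Ala substitution. It can make an otherwise monomeric HtrA ectodomain purify predominantly as a hexamer, although the evidence comes from one enzyme. Should the freezer clone do so, column and centrifuge would agree on a large complex, and cryo-EM could supply a persuasive structure while largely missing 36 kDa monomers. The laboratory would publish a resting state six times too large. Whether trapped peptides or the substitution itself drives this assembly is unknown, so stripping ligands is an insufficient control.

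The count must be made on wild-type protein, with the mutant serving as a comparison. Order a matching construct with the serine restored, and purify both natively by nickel affinity and size exclusion. Inactivation may well be unnecessary. Collect every peak, because Gram-positive ectodomains can be monomers, and pooling only at the trimer position could discard the enzyme.

Confirm that the wild type is full length on a gel and cleaves β-casein at 37°C with 10 µM of each protein. Load both constructs at 10, 50 and 200 µM, and vary the pH from about 6 to 9. An apparent mass around 1.2 times the sequence mass is compatible with a flexible monomer. Take ambiguous ratios to the ultracentrifuge, and report the value for intact, active, substrate-free wild type.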